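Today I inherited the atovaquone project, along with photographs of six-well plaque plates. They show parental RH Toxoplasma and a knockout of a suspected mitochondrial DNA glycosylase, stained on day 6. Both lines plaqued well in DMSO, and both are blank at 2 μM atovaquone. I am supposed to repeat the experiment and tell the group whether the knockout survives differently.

Plaques arise through repeated rounds of invasion, replication and lysis, so slow survivors can leave wells as blank as dead parasites do. I therefore need more time, since pulsing the drug would only test recovery. I will add atovaquone 4–5 hours after infection, keep it there, and look for healthy vacuoles in spares on days 5 and 7. I will fix DMSO plates on day 6 and both treated lines around day 12, a thinly supported date that my spares must confirm. Each line's survival is 100 × treated plaques / DMSO plaques.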